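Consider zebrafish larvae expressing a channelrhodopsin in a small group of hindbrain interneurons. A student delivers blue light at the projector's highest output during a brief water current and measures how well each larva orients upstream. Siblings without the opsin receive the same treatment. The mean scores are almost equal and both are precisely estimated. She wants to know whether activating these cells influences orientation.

She should first repeat the comparison at 1, 5, 20 and 100 percent output, with opsin-negative siblings at each level. The reason follows from what makes up a score.

Let B be baseline performance, L(d) the effect of light itself at dose d, and N(d) the additional effect of driving the neurons. Assuming the siblings are otherwise alike, the expected control and experimental scores are

C(d) = B + L(d)

E(d) = B + L(d) + N(d).

Subtraction gives N(d) = E(d) − C(d). The light term cancels only when both groups receive the same dose, which is why every level needs controls.

Her data estimate N(maximum). To infer that N is also zero below maximum, she must assume that its magnitude never falls as dose rises. But light acts through an opsin, a membrane and a network with feedback, any of which may respond nonlinearly. N can rise, return to zero, or change sign. Evidence for such behavior is sparse and may not carry over to these fish, so she has to measure the curve.

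For independent larvae, the standard error of each difference is

SE = √(sE²/nE + sC²/nC),

where s is a group's standard deviation and n its size. Increasing n narrows the interval, roughly the difference ± 2 SE, without adding information about any other d. She should widen the intervals for multiple comparisons and test the genotype-by-dose interaction, which asks directly whether N varies.

For d to be reproducible, she must measure irradiance at the larva, record and fix pulse frequency, duty cycle and duration, and illuminate only during the current. Mean irradiance equals peak irradiance times duty cycle. For N to reflect orientation, she must check that swimming remains intact.

Finally, she should extend the series if only an endpoint works, replicate effects in a new clutch, ideally with neural recordings, and report every level. A different driver or opsin defines a different N and needs its own series.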